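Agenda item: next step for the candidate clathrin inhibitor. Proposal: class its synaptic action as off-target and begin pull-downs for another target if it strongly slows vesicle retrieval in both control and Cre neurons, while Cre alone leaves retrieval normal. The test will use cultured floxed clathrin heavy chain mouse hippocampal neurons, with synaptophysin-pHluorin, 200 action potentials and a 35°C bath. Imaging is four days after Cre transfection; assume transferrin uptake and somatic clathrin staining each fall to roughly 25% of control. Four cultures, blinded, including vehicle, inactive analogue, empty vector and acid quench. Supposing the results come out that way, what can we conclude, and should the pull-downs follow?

When Cre excises the gene, the neuron still holds all the clathrin it has already made. That protein is long-lived, is reused after each round of coating, and is not diluted by division. Four days later the soma retains about a quarter, while the boutons, supplied by slow axonal transport and able to retain their own pool, may hold considerably more. Reduced transferrin uptake shows that clathrin has become limiting in the soma and dendrites, but does not establish the same for terminals.

A bouton then receives 200 action potentials and has a limited amount of membrane to recover. If its remaining clathrin is sufficient, retrieval looks normal. Add a perfectly specific inhibitor, and that remaining clathrin is disabled, so retrieval slows strongly, just as in controls. An on-target drug can therefore produce every proposed result.

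Alternatively, the bouton may retrieve membrane without clathrin, which is plausible at 35°C, and the compound may block another protein. The traces could look the same. The off-target argument requires the intended target to be effectively absent where the drug acts, and that has not been shown.

The controls settle other matters. Acid quench separates slow internalisation from slow reacidification, vehicle and empty vector cover solvent and transfection effects, and blinding across four cultures limits bias. The inactive analogue argues against generic chemical effects, but could have lost binding to either target. None of these reveals whether residual clathrin is doing the work.

The supported conclusion is that the compound slows retrieval and that retrieval tolerates partial clathrin loss, leaving the target unresolved. Hold the pull-downs and repeat the comparison after a longer Cre interval, with clathrin staining in the transfected boutons confirming depletion to near background while exocytosis remains healthy. If retrieval persists and the compound still slows it as strongly, begin the pull-downs. If depletion itself slows retrieval and the compound adds little, keep clathrin as the working target. If the neurons deteriorate before their boutons are depleted, this test cannot classify the action.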